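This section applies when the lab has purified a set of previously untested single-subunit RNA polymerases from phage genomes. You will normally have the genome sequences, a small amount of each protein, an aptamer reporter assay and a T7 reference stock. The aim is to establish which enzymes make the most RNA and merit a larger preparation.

Some phage polymerases peak sharply near pH 6.5, so T7 buffer can understate their output roughly two- to sixfold. How often is unknown, so test each one.

1. Derive each promoter from motifs preceding several of its phage's genes, to avoid truncation.
2. **Include pH 6.5 alongside 7.5 in the first screen**, because 7.0 can miss most of the gain. Add 6.0 and 8.0 if protein allows. Use 37 °C unless origin suggests cooler.
3. Buffer with 40 mM MES (6.0–6.5) or HEPES (7.0–8.0), since Tris buffers poorly below 7. Verify pH in warm, complete mixtures, and compare two buffers at one pH to expose buffer effects.
4. Titrate weak enzymes across pH 6–9 in half units to catch narrow peaks, extending past any winning endpoint. Then refine promoter, temperature and magnesium.
5. Dilute into neutral dye buffer, because pH alters fluorescence. Divide each best blank-corrected signal by T7's best.
6. Confirm purified mass multiplied by full-length fraction at your target length, since fragments can fluoresce. Where relevant, compare double-stranded RNA against pH-matched T7.

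For fixed-pH processes, rank at that pH.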